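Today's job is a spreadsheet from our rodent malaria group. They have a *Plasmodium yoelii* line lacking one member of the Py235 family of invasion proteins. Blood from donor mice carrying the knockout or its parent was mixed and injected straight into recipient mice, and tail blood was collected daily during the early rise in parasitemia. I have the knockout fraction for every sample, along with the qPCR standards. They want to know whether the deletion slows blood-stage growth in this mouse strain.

An invasion knockout racing its parent makes me ask what the parasites were growing in. With cultured *P. falciparum*, AlbuMAX can mask a cost that human serum reveals, which is the reason for running both with adapted lines. These parasites, however, went from mouse to mouse, and every round of invasion took place in the host the group is asking about. There was no culture supplement to influence the outcome, so the standard analysis applies.

First I'll use the standards to set the quantifiable range and remove readings outside it. Then I'll convert each knockout fraction p to ln[p/(1−p)] and fit a line against days for each mouse. The intercept will absorb any imbalance in the starting mixture, and the negative slope will give the daily cost.

After checking the plots for curvature, I'll report the mean cost with a confidence interval, treating mice as the replicates. My conclusion will cover this line during early infection in this mouse strain. Attributing any cost firmly to the gene would take an independent clone or complementation.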